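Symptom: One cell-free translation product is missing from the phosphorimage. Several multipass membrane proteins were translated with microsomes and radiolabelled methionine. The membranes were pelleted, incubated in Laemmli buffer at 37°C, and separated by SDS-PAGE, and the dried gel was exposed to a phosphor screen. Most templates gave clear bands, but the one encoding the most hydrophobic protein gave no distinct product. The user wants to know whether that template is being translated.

An empty lane can arise either because nothing was translated or because the product failed to run as a band. Very hydrophobic proteins can be lost after warming in SDS, even at 37°C, probably because they aggregate. This happens before detection, so radiolabelling offers no protection, and good bands from other multipass proteins do not exclude it.

Test an unwarmed sample before altering the template.

1. Set up a new translation, since the warmed material may be beyond recovery.
2. Resuspend the membranes and add an equal volume of room-temperature 2× Laemmli buffer, giving 2% SDS and 5% β-mercaptoethanol.
3. Divide the mixture immediately. Leave one tube at room temperature and one at 37°C for about 45 minutes. If material is scarce, use room temperature alone.
4. Run equal amounts beside matching no-template controls, and include a long exposure. A specific band may run about 20–25% below its predicted mass.

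Support for this remedy is slim, so compare the lanes for each new protein, ideally on its first gel. If both are blank, investigate the template, RNA and membrane recovery.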